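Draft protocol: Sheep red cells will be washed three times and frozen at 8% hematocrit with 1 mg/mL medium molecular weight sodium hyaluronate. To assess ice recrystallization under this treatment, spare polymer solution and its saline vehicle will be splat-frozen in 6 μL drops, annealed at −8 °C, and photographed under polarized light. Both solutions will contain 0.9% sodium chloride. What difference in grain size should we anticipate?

Comments: Splat assays can give false positives when too little salt is present to keep liquid between the grains, but your saline covers that. Notice, however, that the assay samples a preparation before its last component goes in. Whatever arises between that component and the others will be absent from the measurement.

The last component here is the red cells. Expect the spare solution to look like saline, which would suggest that the treatment leaves ice growth untouched. With cells at your density, though, limited evidence points to grains about 40% smaller. The cells may push the polymer toward ice surfaces, although that is unproven.

Hyaluronate can thus fail a cell-free test and still inhibit in the suspension you freeze. Please revise as follows.

1. Keep both solutions, and add washed cells in saline and washed cells with polymer, each at 8% hematocrit.
2. Anneal at least three independent replicates per group for 20 minutes, and average the ten largest crystals per field.
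3. Calculate the ratio of grain size with polymer to that without, separately for the cell pair and the cell-free pair.
4. Report cell-dependent inhibition if the first ratio is clearly below both one and the second.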